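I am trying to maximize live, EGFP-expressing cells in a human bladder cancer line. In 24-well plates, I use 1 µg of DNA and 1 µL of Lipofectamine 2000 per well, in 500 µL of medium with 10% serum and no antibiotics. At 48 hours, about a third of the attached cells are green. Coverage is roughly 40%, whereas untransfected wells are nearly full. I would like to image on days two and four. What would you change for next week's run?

The change most likely to matter is blocking caspases throughout the first two days. Your sparse wells suggest that lipofection is provoking apoptosis, which can occur despite your gentle medium. Preventing it can substantially increase the number of survivors and the percentage expressing EGFP, although the reason for better expression remains uncertain.

1. Make a 50 mM solution of Q-VD-OPh in DMSO. Z-VAD-FMK is another pan-caspase inhibitor you could use.
2. Pretreat the cells at 100 µM in complete medium for 20 minutes. Multiply the desired concentration by the well volume and divide by the stock concentration to get the addition. For your wells, it is 1 µL, which contributes 0.2% DMSO.
3. Pipette in your usual complexes without changing the medium.
4. Maintain treatment through your day-two images. If you replace the medium before then, replace the inhibitor as well.
5. At 48 hours, wash the day-four wells twice and give them normal medium. The benefit should persist to that second session.

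On the first run, use three wells each for 10, 30 and 100 µM, for transfection with DMSO alone, and for no transfection. Match the DMSO throughout. The best dose is not established, so settle on the lowest that gives the whole effect.

When scoring, save the medium and combine it with the trypsinized monolayer, because attached cells alone conceal the deaths. Measure dye exclusion and EGFP, then compare total cells × fraction alive × fraction of live cells that are green. Less cleaved PARP or a smaller sub-G1 population will confirm that apoptosis was suppressed.

These checks matter because the evidence covers very few lines, and caspase-independent death will respond poorly. Effects on long-term growth are unknown. Avoid this treatment for experiments on apoptosis or other caspase functions, and remember that lingering stress could affect signaling readouts.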